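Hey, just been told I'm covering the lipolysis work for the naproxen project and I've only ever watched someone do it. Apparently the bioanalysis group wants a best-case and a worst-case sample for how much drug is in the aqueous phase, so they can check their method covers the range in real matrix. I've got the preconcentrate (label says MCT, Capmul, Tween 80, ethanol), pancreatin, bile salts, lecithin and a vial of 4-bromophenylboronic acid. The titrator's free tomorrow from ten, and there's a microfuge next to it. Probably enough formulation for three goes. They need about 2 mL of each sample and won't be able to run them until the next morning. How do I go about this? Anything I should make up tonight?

Take the dispersion just before enzyme as your likely high, since fine droplets stay in the supernatant, and 5 minutes into digestion as your likely low. In heavily loaded medium-chain formulations, drug can drop into dense oil and precipitate early, then partly return, so the endpoint can miss the minimum. Naproxen may stay mostly dissolved throughout, so also digest a blank, ideally placebo, for bioanalysis to dilute or spike.

Tonight, confirm the preconcentrate contains naproxen and find the local protocol. Typical buffer is 2 mM Tris-maleate, 150 mM NaCl and 1.4 mM calcium chloride at pH 6.5. Stir in 3 mM bile salt (usually taurodeoxycholate) and 0.75 mM lecithin overnight. Prepare 0.6 M NaOH and 1 M 4-bromophenylboronic acid in methanol.

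Tomorrow:

- Stir 1 g pancreatin in 5 mL cold buffer for 15 minutes, spin, and keep the supernatant on ice. Make enough for 4 mL per run.
- Calibrate the electrode, purge the burette and disperse 1 g formulation in 36 mL medium at 37 °C for 10 minutes. Take the high sample.
- Add 4 mL extract, hold pH 6.5 and take the low sample at 5 minutes. The timing is uncertain for naproxen, so sample at 15 and 60 minutes too and let the assay identify the lowest.
- Draw 3 mL each time into tubes containing 5 µL inhibitor per mL and mix immediately. Keep a little unspun as your total. Spin at full speed for 15 minutes and collect the aqueous layer, avoiding the pellet and any oil, which may sit just above it.

Keep the remaining formulation for a repeat. Samples can precipitate overnight, so refrigerate measured aliquots for whole-tube extraction, and ask bioanalysis today whether they'd prefer some diluted immediately in acetonitrile.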